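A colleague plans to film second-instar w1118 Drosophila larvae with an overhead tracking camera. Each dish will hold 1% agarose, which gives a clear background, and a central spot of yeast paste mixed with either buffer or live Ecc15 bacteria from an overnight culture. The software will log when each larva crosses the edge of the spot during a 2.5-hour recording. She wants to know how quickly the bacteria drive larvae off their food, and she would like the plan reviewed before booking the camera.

Agarose is the usual background for tracking, but here it hides the behavior she wants to film. These larvae stay on Ecc15 yeast on plain agarose, yet rapidly leave the same mixture on LB or apple agar. The bacteria probably need nutrients from the plate to make aversive cues. Before interpreting any footage of larvae staying put, she should run contaminated and clean yeast on both agarose and LB, side by side for 2.5 hours. For the main recordings, she should pour LB agar and adjust the lighting to suit it.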